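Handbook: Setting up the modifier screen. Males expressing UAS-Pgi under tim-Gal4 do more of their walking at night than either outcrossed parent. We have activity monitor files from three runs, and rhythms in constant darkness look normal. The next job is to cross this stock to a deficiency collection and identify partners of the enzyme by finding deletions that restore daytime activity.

1. Hold the screen. Even unrelated proteins driven by tim-Gal4 can shift day/night activity while sparing period and rhythm strength. Neither parent makes a driven protein, so you could end up screening for modifiers of an expression artifact.
2. Cross the driver to UAS-Pgi, UAS-lacZ and UAS-luciferase, keeping all four outcrossed parents. Match background, copy number and ideally vector and insertion site, to isolate protein identity.
3. Record about 32 males per genotype together, so conditions are shared, for five light-dark days and at least four dark days.
4. Score each fly as (D − N)/(D + N), using mean day and night activity, separately for each lighting condition. Inspect D and N, since either can move the ratio.
5. Compare genotypes by ANOVA with Tukey's test. The reporters' departure from their parents estimates the artifact.
6. Screen only if Pgi differs consistently from both reporters and its parents, beyond any UAS-only differences. If the reporters reproduce the shift, you have no evidence of a Pgi-specific phenotype to modify.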